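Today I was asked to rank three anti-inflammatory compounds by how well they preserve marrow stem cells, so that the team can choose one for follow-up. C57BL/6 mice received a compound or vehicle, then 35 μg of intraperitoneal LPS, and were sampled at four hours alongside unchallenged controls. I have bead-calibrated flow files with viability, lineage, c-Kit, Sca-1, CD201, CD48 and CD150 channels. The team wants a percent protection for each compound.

I must first establish whether there is any loss to prevent, counting live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets regardless of CD201. LPS suppresses CD201 by four hours, so gating on it would manufacture depletion and reward compounds that merely maintain its expression.

I expect similar totals in vehicle-plus-LPS and unchallenged mice, but the evidence is slim, so I will check ours. If they match, percent protection has no meaningful denominator and I cannot rank on it. I will present CD201 retention as its own outcome.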